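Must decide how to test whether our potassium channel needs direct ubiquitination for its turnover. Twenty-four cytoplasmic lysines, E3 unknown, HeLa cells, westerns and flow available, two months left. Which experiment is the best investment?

Synthesize a channel with all 24 cytoplasmic lysines changed to arginine and compare its turnover with wild type. This needs no E3 and avoids redundancy between sites. Order now, with a lysine-free extracellular HA tag.

Run three cycloheximide chases (50 µg/mL, initially 0 to 12 hours), following total protein by western and surface protein by flow. Confirm lost ubiquitination by denaturing immunoprecipitation.

Slower turnover with normal surface delivery and reduced ubiquitination strongly supports a direct requirement. Unchanged turnover is ambiguous, since misfolding or non-lysine ubiquitination could explain it. So many substitutions might hide a stabilizing one, so compare starting levels and, if ubiquitination sites are known, also order a mutant replacing only those.

If turnover is unchanged, fuse a deubiquitinase domain to the wild-type channel, with a catalytically dead control. Order both alongside the mutant to save time. The E1 inhibitor TAK-243 (1 µM) is a quick companion test, but cannot show that the channel itself is the target.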